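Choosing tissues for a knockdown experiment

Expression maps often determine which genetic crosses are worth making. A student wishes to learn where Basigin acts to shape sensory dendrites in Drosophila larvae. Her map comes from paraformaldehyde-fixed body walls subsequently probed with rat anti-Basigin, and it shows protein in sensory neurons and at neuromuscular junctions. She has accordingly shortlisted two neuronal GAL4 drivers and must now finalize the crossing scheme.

Before excluding an epidermal driver, remake the map by exposing live fillets to the primary for 15 minutes, then rinsing and fixing. Keep that incubation detergent-free. Subsequent buffers should contain Tween-20, reportedly required in place of Triton X-100, although detergent choice alone cannot reveal the epidermal pool. When fixation comes first, epidermal Basigin may go unseen despite strong neuronal and junctional labeling, so an apparently well-controlled map can omit a relevant tissue. If epidermal borders now stain, add an epidermal knockdown, which will also test the signal's specificity.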